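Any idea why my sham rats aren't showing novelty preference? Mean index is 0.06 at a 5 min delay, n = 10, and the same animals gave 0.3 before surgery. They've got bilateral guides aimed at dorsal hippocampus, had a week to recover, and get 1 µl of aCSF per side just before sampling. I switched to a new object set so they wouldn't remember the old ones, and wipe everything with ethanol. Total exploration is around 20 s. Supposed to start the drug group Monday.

My best bet is the infusion, with the new objects a close second. Twenty seconds of exploration is usable.

- Restraint just before sampling can disrupt encoding, and 1 µl is on the large side. Give a few days of mock infusions, then use 0.5 µl over two minutes, leave the injectors for one more, and wait 10 to 15 minutes.

- The objects may be too similar or unequally attractive. Split your scores by which object was novel: opposite signs indicate bias. Use a clearly distinct, equally explored pair, and let the ethanol dry fully.

- Incomplete recovery or cannula damage is less likely, since guide tracks alone usually spare recognition. Disrupting dorsal hippocampus can impair it even at short delays, though this varies between labs, so look for damage beyond the tracks at histology. Check weights and wounds, and allow another week if either is doubtful.

To separate these, run the shams without infusion on an unused pair from the new set. If preference returns, blame the infusion. If not, try the original set, which should still work after this gap. Success there implicates the new objects, while failure on both points to surgery, so rest and retest before checking histology. Look at the confidence intervals too, as ten rats give a noisy mean.

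I'd postpone Monday until the shams show clear preference with the full infusion procedure, because you can't detect an impairment from 0.06.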